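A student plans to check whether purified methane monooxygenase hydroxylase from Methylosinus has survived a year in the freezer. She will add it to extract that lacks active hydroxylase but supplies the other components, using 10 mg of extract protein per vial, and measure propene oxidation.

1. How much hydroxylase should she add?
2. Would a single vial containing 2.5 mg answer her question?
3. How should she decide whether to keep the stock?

Answer 1. She should use several amounts, including small ones: 0, 0.25, 1 and 2.5 mg per vial, in duplicate. Extract and buffer volumes must match across vials, and a comparable extract with its hydroxylase still active should serve as a positive control.

Answer 2. A strong rate would show activity, but a weak one would not show that the stock had spoiled. In a related system, iron-deficient Rhodococcus isoprene oxygenase fully restores propyne-treated lysate at about 0.1 mg per mg of lysate protein and performs worse at 0.25, the very ratio in her single vial. Her hydroxylase will not necessarily follow that pattern, but one dose cannot distinguish too much protein from damaged protein.

Answer 3. She should subtract the rate without added hydroxylase and examine all the doses, adding higher ones if the curve is still ascending. Any specific activity must come from the region where net rate and dose increase in proportion. If even a small dose reproducibly exceeds background, the stock contains active enzyme and she should keep it.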